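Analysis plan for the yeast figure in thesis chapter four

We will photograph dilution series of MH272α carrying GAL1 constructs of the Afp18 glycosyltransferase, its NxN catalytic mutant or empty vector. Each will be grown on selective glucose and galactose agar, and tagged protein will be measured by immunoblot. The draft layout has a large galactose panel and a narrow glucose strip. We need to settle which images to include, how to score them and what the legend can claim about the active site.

The growth patterns in these images will reflect enzyme made both with and without induction. In this strain, GAL1-driven Afp18 reduces growth even on glucose, where NxN grows. On galactose, neither grows. The draft layout would therefore suggest that the active site is irrelevant, and make the real result look like uneven spotting.

Both plates will instead be shown in full, with all three constructs on each. Equal loading will rest on suspensions adjusted to an A600 of 1.0 and spotted as 4 µL drops of fivefold dilutions. We will not reject an image, or add extra cells, because wild type is weak on glucose.

After three to five days at 30 °C, we will record each row's last growing dilution relative to the vector. Vector failure will mean correcting the strain or medium and repeating. A blot after brief induction will test whether the mutant is simply less abundant.

The legend will describe equal inhibition on galactose without inferring independence from catalysis. If wild type alone is inhibited on glucose and protein levels are comparable, that panel will lead the figure, with the statement that inhibition on glucose depends on catalysis.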